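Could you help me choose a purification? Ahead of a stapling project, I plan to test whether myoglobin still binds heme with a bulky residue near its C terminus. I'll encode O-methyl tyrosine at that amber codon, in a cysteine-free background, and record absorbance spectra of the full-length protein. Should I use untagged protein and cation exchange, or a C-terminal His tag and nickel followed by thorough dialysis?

Imidazole from a nickel column can bind the heme iron and shift the spectrum, but your dialysis will remove it.

With stapling projects, I also ask whether the protein can form unintended bonds on its way through purification. Myoglobins bearing chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine can emerge from the tagged nickel route as oligomers, which discredits perfectly good positions. Although the mechanism is unknown, it is a problem of chains equipped to crosslink.

Yours have no such equipment. O-methyl tyrosine is an unreactive ether, so there is no electrophile for another chain to attack.

Take the His tag and nickel route. Termination at your late amber codon will leave a nearly full-length product that could be hard to resolve by charge, whereas the C-terminal tag selects the complete chains you want to measure.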